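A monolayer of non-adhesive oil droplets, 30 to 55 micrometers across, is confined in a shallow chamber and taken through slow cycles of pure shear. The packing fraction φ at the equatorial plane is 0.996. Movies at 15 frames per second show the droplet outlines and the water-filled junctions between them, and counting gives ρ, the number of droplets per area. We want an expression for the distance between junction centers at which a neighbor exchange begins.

Each droplet accounts for water area (1−φ)/ρ, giving junction width w ≈ 2.0√((1−φ)/ρ) in an ordered packing. A contact with flat length s separates junction centers by ℓ ≈ w + s.

Assuming smooth shrinkage sets s = 0. However, even slowly driven, non-adhesive contacts can collapse abruptly from s ≈ w. Start therefore from ℓ ≈ 2w, since the smaller cutoff delays simulated yielding.

Support comes from only one emulsion system. Measure s at collapse onset, varying frame rate and shear rate, and check that simulations using your ℓ reproduce the measured yield elongation.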